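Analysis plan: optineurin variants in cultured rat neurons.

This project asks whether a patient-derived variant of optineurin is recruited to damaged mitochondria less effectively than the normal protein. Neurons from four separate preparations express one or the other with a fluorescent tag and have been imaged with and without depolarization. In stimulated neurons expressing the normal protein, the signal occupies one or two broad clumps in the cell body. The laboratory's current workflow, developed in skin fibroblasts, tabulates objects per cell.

For each cell body, we will measure total clump area and mean clump fluorescence divided by mean fluorescence of the remaining cytoplasm, using size limits that keep the largest clumps. These replace the fibroblast count as primary outcomes. A partly defective variant could form just as many clumps, only smaller and dimmer, so counting could overlook it despite detecting depolarization.

Neurons without clumps will contribute zero area and no ratio, and their fraction will be reported. We will compare variant with normal protein within each preparation.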